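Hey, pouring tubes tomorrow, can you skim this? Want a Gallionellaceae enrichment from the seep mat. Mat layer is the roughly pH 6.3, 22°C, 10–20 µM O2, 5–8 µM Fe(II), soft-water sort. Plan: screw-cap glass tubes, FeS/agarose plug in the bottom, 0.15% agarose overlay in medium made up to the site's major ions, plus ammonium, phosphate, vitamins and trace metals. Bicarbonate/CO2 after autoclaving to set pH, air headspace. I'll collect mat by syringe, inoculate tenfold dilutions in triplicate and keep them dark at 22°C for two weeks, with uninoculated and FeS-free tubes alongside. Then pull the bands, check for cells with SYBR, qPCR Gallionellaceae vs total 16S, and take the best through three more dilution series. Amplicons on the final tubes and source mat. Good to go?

I started with how closely the tubes will resemble the mat. An air headspace holds far more oxygen than these organisms prefer, and dissolved iron near the FeS plug will probably exceed the site's 5–8 µM. However, the opposing gradients let cells grow where oxygen is low and iron is continuously supplied, so neither end needs to match the seep. The tubes may favour different Gallionellaceae from those dominating the mat, but you want an enrichment of the family, and the amplicons will show any broad shift.

A standard mineral medium could stress soft-water organisms, but matching the site's major ions largely removes that concern, and your temperature matches too. Some CO2 will move into the headspace and raise the pH. With closed screw caps and a modest headspace, my rough estimate is a few tenths of a unit, which should remain suitable. Adding bicarbonate and CO2 after autoclaving avoids the larger loss during heating, and darkness excludes phototrophic growth.

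An orange band could mislead you because iron also oxidises without cells. Your uninoculated tubes show that background, and SYBR and qPCR provide separate evidence of organisms. Heterotrophs living on agarose impurities or mat carbon could form bands too, but the FeS-free tubes test for that. Three further dilution series should remove both carried-over carbon and DNA from cells that never grew. Iron oxides can reduce DNA recovery and inhibit PCR, and the two assays need not suffer equally, so the Gallionellaceae fraction will be approximate. That is adequate for choosing among similar bands, especially with microscopy and final sequencing alongside. Two weeks is also a reasonable interval for bands to develop at this temperature.

None of these risks looks strong enough to warrant a change. I am fairly confident that the design can produce an enrichment and distinguish it from mineral precipitation or carryover, although any particular wild population may resist cultivation. Go ahead and pour the tubes tomorrow as planned.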